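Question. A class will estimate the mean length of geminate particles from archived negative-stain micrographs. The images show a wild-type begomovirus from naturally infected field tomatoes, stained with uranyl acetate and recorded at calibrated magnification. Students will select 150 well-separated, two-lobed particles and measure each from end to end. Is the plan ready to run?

Model answer. Selection is by shape, which misleads when a sample holds appreciable numbers of something else with that shape. For geminiviruses, the candidate is a pair of distinct isometric shells. Such doubles arise when coat protein is expressed separately alongside full-length DNA, and an interface mutant may make no other kind of pair. In those experiments, only a straight, full-width junction identifies a geminate.

These images, however, come from a natural infection, which yields almost entirely true geminates. There is no substantial population of doubles to shift the mean. The plan is ready, and the students should select and measure the two-lobed particles as proposed.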